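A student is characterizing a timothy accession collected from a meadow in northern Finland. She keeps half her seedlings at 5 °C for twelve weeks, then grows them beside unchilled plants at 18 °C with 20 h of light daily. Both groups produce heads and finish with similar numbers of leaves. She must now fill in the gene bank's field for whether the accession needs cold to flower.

A quick entry of "no" would claim more than she knows.

**Do matching leaf counts exclude a response?** They do not, because timothy can head weeks earlier after cold with hardly any change in leaf number.

**Why is heading in her controls inconclusive?** Northern types may flower unchilled at 20 h yet need cold at 16 h.

**What should she do?** She should repeat both treatments at 16 h, follow heading for about 100 days, and distinguish generative tillers from vegetative or merely elongating ones. If only chilled plants head, she should enter "cold-requiring at 16 h".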